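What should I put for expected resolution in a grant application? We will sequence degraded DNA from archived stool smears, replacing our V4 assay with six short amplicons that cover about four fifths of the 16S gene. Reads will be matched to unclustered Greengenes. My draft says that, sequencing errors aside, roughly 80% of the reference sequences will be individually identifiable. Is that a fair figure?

**Best answer:** Write about 40%, roughly double what V4 gives. The database holds so many near-identical entries that most have a neighbour differing only in bases you never read. Extra regions shrink these groups greatly, but usually leave more than one member. That estimate rests on one panel, so check yours: amplify the whole database in silico, keep the sequenced bases without primers, group entries matching across every region, and count the fraction that amplify and stand alone. This concerns exact sequences; genus assignment often needs just one region.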